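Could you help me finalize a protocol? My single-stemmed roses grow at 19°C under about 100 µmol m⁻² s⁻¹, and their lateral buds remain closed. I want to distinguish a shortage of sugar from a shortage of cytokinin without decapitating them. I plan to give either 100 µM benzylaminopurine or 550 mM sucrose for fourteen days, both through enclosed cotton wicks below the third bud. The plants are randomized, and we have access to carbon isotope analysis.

What stands out is 550 mM sucrose on cotton. Enclosing a wick does not reliably stop crystallization at 300 mM or higher, so your comparison could favor cytokinin merely because too little sugar got in.

Leave the hormone on wicks, where it will show whether the buds can respond. Make the sucrose at full strength, 188 g/L, and deliver it through the leaf beneath the third bud. Retain the two leaflets closest to the stem, cut the central stalk (the rachis) beyond them, and place its end promptly in a filled 1.5 mL tube on a support. Never let the tip emerge. On day seven, cut away 0.5 cm and resubmerge it. Run 550 mM mannitol through other plants' rachises, and give the hormone a solvent-only wick control.

In spare plants, make 3% of the sucrose ¹³C-labeled. On days four, eight and fourteen, compare the bud's internode and both neighbors with water-fed equivalents. The last date matters because evidence for late delivery is lacking. Sample buds too if you want to claim import, and apply any negative result only to your light level.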